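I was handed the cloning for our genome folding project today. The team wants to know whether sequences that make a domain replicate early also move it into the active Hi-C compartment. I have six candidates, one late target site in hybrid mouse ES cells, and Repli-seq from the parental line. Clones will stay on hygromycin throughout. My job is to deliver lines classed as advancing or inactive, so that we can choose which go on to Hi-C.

The Hi-C comparison depends on my labels, so what else could make these lines early? All six will contain a working promoter. I would normally grab mouse PGK, but it can partly advance a late domain by itself. I could then label inactive candidates as positive, or miss a modest real effect, and we would end up studying how the marker folds chromatin.

I will use human PGK instead, since it gives resistance and only rarely moves timing. The names are easy to swap, so I will align the plasmid sequence against both species. I also need a transcript of only a couple of kilobases, with a polyA signal and no long gene downstream. With a long transcript, the human promoter can shift timing too.

I cannot assume this default holds at our site, so I need a seventh line with just the cassette. In 50-kb bins, I will take the between-allele difference in log2(early/late) and subtract the parental one. If that exceeds replicate scatter, I will redesign or excise the cassette. Our inactive labels matter too, so those lines get multi-fraction Repli-seq.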